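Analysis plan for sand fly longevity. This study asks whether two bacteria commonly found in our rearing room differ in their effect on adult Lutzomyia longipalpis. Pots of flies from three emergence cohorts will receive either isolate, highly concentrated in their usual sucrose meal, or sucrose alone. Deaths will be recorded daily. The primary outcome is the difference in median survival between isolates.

The concentrated meal would be the exposed flies' only liquid. Water restriction could therefore add deaths unequally and make the milder isolate look harmful, while sparing controls. Each treatment will accordingly run with and without a separate sterile water feeder, and watered pots will provide the primary estimate. Because the concern comes from limited mosquito evidence, we will measure it here as median survival with water minus that without, testing the isolate-by-water interaction with pot and cohort accounted for. Gut counts will show whether water also lowers bacterial load.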